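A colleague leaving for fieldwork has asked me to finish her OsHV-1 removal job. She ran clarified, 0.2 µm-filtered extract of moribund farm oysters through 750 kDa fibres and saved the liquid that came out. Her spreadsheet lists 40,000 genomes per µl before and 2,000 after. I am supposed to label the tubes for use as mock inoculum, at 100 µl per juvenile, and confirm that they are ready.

That still makes 200,000 genomes per oyster. I can't dismiss them as loose DNA, because infectious particles can cross 750 kDa fibres despite their size, and a twentyfold smaller injection may kill susceptible juveniles just as readily.

I'll mark these tubes as infectious and refilter at 500 kDa. Since that cutoff has little evidence behind it, I'll recalculate the dose and compare survival after injecting new permeate, original extract or seawater. I'll release the batch only if the extract kills and the permeate behaves like seawater. Otherwise, I'll revisit the assay or filter more tightly.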